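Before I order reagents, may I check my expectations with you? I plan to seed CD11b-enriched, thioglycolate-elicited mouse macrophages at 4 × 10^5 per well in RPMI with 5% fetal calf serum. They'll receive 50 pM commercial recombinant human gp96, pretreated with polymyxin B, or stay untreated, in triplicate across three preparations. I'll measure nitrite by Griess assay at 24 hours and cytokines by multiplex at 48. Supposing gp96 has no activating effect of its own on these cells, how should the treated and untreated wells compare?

The first thing I think of with recombinant gp96 on macrophages is endotoxin, since these cells respond to very little of it and serum helps deliver it to TLR4. So how much could you be adding? At roughly 100 kDa, 50 pM gp96 is only about 5 ng/ml. If your lot meets a typical commercial specification of under 1 endotoxin unit per microgram, that gives at most about 0.005 units per ml, or roughly 0.5 pg/ml of LPS. Appreciable activation generally takes tens of picograms per ml or more, and nitrite usually needs considerably more without interferon-gamma priming. The protein would have to be around a hundred times dirtier than that specification to start mattering, and your polymyxin B treatment widens the margin further. I wouldn't expect contamination to produce a response at this dose.

If gp96 has no activity of its own, then, the treated and untreated wells should look essentially the same. Nitrite at 24 hours should sit near the bottom of the Griess range in both, probably a few micromolar or less. At 48 hours, TNF, IL-6, IL-1β and IL-12 should be low or undetectable in both. Elicited macrophages do release some chemokines at rest, and that baseline will vary between your three preparations, so compare each treated set with its own untreated wells. You should see ordinary well-to-well scatter, with no consistent rise from gp96.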